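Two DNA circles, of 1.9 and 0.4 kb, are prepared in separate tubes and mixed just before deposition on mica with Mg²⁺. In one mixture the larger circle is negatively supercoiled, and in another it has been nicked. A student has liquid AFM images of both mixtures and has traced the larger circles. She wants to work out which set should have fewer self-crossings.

Begin with the constraint on a closed ring, ΔLk = ΔTw + Wr. At a typical superhelical density of −0.06, ΔLk ≈ −0.06 × 1900/10.5 ≈ −11. In solution, much of this is writhe. Adsorption with Mg²⁺ transfers most of that writhe into twist, leaving perhaps one or two crossings. A nick removes the constraint, so only occasional chance crossings remain.

Next ask whether anything else supplies writhe. In a small right-handed catenane, interlinking adds a positive contribution that can fold a nicked ring, whereas negative supercoiling opposes the fold. That can make the nicked form the more clustered one. These circles, however, were made separately, and mixing cannot thread one through another. The contribution from linking is zero.

The ordinary ordering follows: the nicked circles should have fewer crossings and look more open. To test it, confirm contour lengths within about 7% of 650 nm, set aside chance overlaps between molecules, and divide total self-crossings by the number of larger circles in each set. Compare these means, since individual shapes will overlap.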